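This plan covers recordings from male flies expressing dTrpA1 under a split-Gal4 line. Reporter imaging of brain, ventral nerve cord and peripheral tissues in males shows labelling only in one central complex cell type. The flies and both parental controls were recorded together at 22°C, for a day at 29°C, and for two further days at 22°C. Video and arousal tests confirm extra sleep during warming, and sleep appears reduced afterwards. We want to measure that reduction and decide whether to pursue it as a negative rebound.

A hasty result can mistake a cord-driven sleep loss for rebound when a driver labels both brain and ventral nerve cord. Such drivers need a repeat with tsh-Gal80. Our line labels only the brain target, so there is no cord expression to subtract, and we will proceed with the existing genotypes.

For warming and recovery separately, we will calculate (experimental sleep − its baseline) − (control sleep − its baseline) against each parent. If a rise and then a fall hold against both, we will report a negative rebound consistent with homeostasis and pursue it.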